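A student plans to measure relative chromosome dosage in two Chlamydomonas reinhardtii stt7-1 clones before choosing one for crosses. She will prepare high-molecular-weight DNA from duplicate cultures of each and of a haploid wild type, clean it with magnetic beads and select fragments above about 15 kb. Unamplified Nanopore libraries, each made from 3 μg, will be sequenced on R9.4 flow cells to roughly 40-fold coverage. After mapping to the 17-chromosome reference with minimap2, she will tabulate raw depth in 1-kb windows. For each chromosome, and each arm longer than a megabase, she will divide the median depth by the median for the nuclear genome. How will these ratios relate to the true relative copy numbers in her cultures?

The important detail is that she takes medians over a thousand or more windows, using long, unamplified reads. Omitting PCR avoids amplification bias in this GC-rich genome. Repeats could still attract misplaced reads and distort local depth, but to mimic a dosage change they would have to affect something approaching half the windows in an arm. Reads above 15 kb span most Chlamydomonas repeats and anchor in unique sequence. The remaining trouble spots, such as ribosomal DNA, centromeres and subtelomeres, occupy a small minority of windows and barely move the median.

The ratios will therefore closely track the true relative copy numbers, roughly to within 5 to 10% at 40-fold coverage. In a haploid background, normal chromosomes and arms will read near 1, a duplicated one near 2, and one duplicated in half the cells near 1.5. Since dosage is expressed relative to the nuclear median, any balanced genome will read 1 throughout. Duplicate cultures should agree, and a clone carrying an extra chromosome or arm will stand out clearly.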